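A spectroscopist would naturally expect more analyte to give more signal. Yet berberine, which clusters the silver particles that amplify its Raman signal, reads strongest at intermediate concentrations. An excess possibly stabilises the particles again by reversing their charge.

Similarly, a thick water-attracting coating on a hydrogel implant can provoke more scarring than none, probably because it is rough. Wetting looks perfect, although a thin, smooth coating protects better. Both treatments can overshoot.

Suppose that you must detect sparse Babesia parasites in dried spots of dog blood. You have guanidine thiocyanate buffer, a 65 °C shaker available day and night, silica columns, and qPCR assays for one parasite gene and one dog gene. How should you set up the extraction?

Lysis can also be prolonged freely, and wanted output may decline before the maximum is reached.

| Case | Pushed | Misleading guide | Goal |
|---|---|---|---|
| Silver | Concentration | Surface coverage | Signal |
| Implant | Thickness | Wetting | Little scarring |
| Spot | Lysis time | Dog DNA | Parasite DNA |

Infected dogs might therefore be declared clear.

With scarce Plasmodium falciparum, overnight lysis in this buffer at 65 °C can abolish detection while human DNA recovery rises. The mechanism is unknown, so for Babesia this is only a suspicion. Start with one hour and purify immediately. Compare two hours and overnight against that, using at least three low-density spots each and duplicate reactions. Choose the time giving the lowest Babesia Ct, whatever the dog gene does.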